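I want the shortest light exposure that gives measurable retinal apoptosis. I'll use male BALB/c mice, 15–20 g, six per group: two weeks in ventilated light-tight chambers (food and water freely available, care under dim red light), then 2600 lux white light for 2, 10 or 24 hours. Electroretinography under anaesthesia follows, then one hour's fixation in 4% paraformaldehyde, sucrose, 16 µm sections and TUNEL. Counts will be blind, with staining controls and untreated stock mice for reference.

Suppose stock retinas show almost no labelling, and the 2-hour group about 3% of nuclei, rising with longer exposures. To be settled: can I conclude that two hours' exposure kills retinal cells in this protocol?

The stock mice differ from the exposed mice in more than bright light, so I first wonder whether two weeks of darkness could produce the labelling. Darkness raises rhodopsin levels and makes an albino retina more vulnerable to light, but it is not itself a recognised cause of appreciable retinal death, and mice of this weight are past the main developmental wave of apoptosis. TUNEL also captures only cells that are currently dying. If labelled cells persist for roughly a day, a steady 3% would mean losing around a third of them over the fortnight. That is implausible for healthy, fed mice in ventilated chambers, and the rise with longer exposure points towards light as well.

Next I consider the electroretinography, which adds anaesthesia and flashes. Ordinary test flashes deliver a tiny dose compared with two hours at 2600 lux, and brief anaesthesia should not fragment DNA in 3% of retinal nuclei. Fixation and sectioning artefacts would appear in the stock retinas too, and those are nearly blank.

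Timing matters more for the size of the number. DNA fragmentation lags behind injury, so eyes collected soon after two hours will probably understate the eventual death, and some of the rise at 10 and 24 hours will reflect elapsed time. That would make a negative result hard to interpret, but it does not undermine a positive one.

So yes, I would conclude that two hours' exposure kills retinal cells in these dark-sensitised BALB/c mice, and I would expect the labelling mainly in the outer nuclear layer. A dark-only group given the same electroretinography would make the attribution formal, but I expect it to resemble stock. Two hours is the shortest effective exposure tested, and finding the true minimum would need shorter exposures with a common collection time, such as 24 hours after light onset.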